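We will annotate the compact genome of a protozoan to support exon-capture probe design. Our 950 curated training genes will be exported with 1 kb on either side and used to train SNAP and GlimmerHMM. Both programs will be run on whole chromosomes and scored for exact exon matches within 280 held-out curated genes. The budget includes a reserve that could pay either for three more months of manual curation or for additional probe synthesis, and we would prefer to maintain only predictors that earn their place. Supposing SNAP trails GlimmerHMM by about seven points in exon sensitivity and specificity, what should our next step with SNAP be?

A seven point deficit on both measures would ordinarily suggest dropping SNAP, or giving it more training genes. More genes seem unlikely to help much, since 950 is already a reasonable set for these models. Chance is also a weak explanation if the 280 test genes supply several hundred exons. Incomplete annotation should not distort specificity much, because you score only within curated genes.

But could SNAP be just as capable and have been taught something wrong? In a compact protozoan genome, the gap between genes is often shorter than 1 kb. Many of your exported flanks will therefore contain coding sequence from neighbours, unlabelled because each record describes only its central gene. SNAP estimates its intergenic model from the sequence outside the annotated genes. It would learn that intergenic DNA looks partly like coding DNA, weakening the contrast it uses to recognise exons. On whole chromosomes, that could produce missed exons and wrong boundaries, lowering both sensitivity and specificity.

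GlimmerHMM receives the same records, but it builds its models through a different training procedure, so identical input need not harm both equally. I am fairly sure that the flanks will contain neighbouring genes, and less sure that this would explain all seven points. Still, it fits your design well enough that I would not yet read the gap as a limitation of SNAP. Further curation exported the same way would simply carry the contamination along.

Your next step should be to retrain SNAP on the same 950 genes, with flanks trimmed to plausible intergenic sequence. Stop each flank before the nearest known gene, protein match or long open reading frame, or use about 100 to 200 bases where neighbours are uncertain. Retrain GlimmerHMM on that export too, and rescore both once on the same test genes. This should take days, leaving the reserve for probes. Retire SNAP only if it still trails and recovers few correct exons that GlimmerHMM misses.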